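## Lymphoid tissue in sponges and agarose

In three-day perfusion culture, human tonsil and adenoid pieces mounted between collagen sponges shed immune cells into the medium and lose viability. This usual mount therefore depletes the cells you want to study. Embedding in 0.5% agarose improves both retention and viability.

Although the gel looks like a barrier, anti-CD19 CAR T cells added to the medium enter embedded tonsil and lymph node in small numbers and reduce live B cells in about two days.

Agarose may hold in cells that would otherwise wash out, or it may protect the tissue from shear and squeezing. Embedding helps either way.

## Embed and perfuse

Replace the sponges by embedding four 3 mm cubes per chamber in 300 µL of 0.5% agarose at 40 °C. Once it sets, perfuse with 10 mL of medium, alternately infusing and withdrawing 3 mL at 1 mL/min with five-second pauses. Harvest on day three.

## Add CAR T cells with the gel in place

Leave the tissue embedded, in medium containing IL-2 and IL-7. Add one million CFSE-labeled CAR T cells per chamber at 24 hours and harvest 48 hours later. This is a working but uncompared recipe, and the gel could still reduce entry or alter cell behavior.

Expect CAR T cells to make up at most a few percent of tissue cells. Confirm entry in sections, and measure killing separately against matched tissue given untransduced T cells.

## Where agarose applies

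The advantage over sponges is established only for tonsil and adenoid, in one device at one flow rate. In agarose, lymph node survives better than tonsil and stays near fresh viability at day three, although natural killer cell frequency falls.

For other tissues or substantially different flow, split equal-sized pieces from at least three donors between both mounts, with equal flow and medium. On day three, count live cells per piece, since medium counts miss cells trapped in the mount. If both mounts fall far below the donor's fresh tissue, review tissue handling and flow. Otherwise, use whichever retains more live cells, keeping sponges in a tie. This detects loss without identifying its cause.

## Choose the mount

Keep sponges for cohesive tissue that already survives well in them, and for seeding adherent cells that need pores and attachment sites. For intact tonsil, adenoid or lymph node, use 0.5% agarose and leave it in place when adding CAR T cells.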